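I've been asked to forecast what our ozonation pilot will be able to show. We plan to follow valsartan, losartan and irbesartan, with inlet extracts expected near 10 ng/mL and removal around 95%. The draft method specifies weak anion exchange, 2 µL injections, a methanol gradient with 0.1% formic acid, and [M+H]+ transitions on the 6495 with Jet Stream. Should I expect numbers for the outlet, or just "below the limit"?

The outlet works out at 0.5 ng/mL, so everything rests on the bottom of the range. I notice that the additive is simply what we'd use for any positive ion. My instinct says that such choices are worth a factor of two or three, but that is a loose average over many compounds. Where an effect varies by chemical family, the average can badly misjudge the family in hand.

Mine is the sartans. Optimised methods reach 0.1–0.3 ng/mL, but formic acid could leave me around 1–3 if the noise is similar. So I'd expect "below the limit", and could claim only that removal exceeds 70–90%, underselling the pilot.

The fact I need can't be reasoned out, since its cause is unknown. On this source, most sartans respond some ten times better with 1 mM ammonium fluoride, even though phenoxy and perfluorinated acids in negative mode budge by only 20–40%. That's one laboratory's figure, and I shouldn't promise it for all three drugs.

I'll redraft with fluoride and run replicate 5 ng/mL standards in both additives, with a long flush between and generous windows for retention shifts. Then I'll compare mean areas and locate the concentration giving a signal-to-noise ratio of 10 on each weaker transition. I'll promise outlet numbers only where that falls below 0.5 ng/mL, in spiked extract as well as solvent.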